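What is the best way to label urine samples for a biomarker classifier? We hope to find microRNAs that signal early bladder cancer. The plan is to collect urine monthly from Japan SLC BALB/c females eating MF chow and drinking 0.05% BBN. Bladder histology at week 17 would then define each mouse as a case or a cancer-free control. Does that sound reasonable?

Most of your controls would have cancer. These females chiefly develop invasive tumors in the ureter or renal pelvis, which urine passes through too, and only a small minority get bladder cancer. Before labeling any mouse, section both renal pelves and both ureters end to end, along with the bladder, even if she dies early. Hold the feed constant, because diet can shift the tumor site. That design suits a search for upper tract markers. Since you want bladder markers, collect your urine from BBN-treated C57BL/6J males instead.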